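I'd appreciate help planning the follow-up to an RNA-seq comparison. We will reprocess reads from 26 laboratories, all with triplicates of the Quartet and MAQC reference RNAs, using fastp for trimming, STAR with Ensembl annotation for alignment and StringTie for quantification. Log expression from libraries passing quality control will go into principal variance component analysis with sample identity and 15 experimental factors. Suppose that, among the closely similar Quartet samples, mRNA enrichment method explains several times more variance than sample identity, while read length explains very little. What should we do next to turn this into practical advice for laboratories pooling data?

It helps to trace what each enrichment method keeps. Every laboratory starts with the same RNA, but poly(A) selection leaves behind most replication-dependent histone transcripts, many noncoding RNAs and the 5′ portions of broken molecules. Ribosomal depletion retains these, along with more unspliced RNA. After alignment, intronic reads mostly go uncounted, while abundant noncoding RNAs can enlarge the TPM denominator and lower everything else. Large gene-specific offsets are therefore expected, and can easily exceed the small differences among Quartet samples.

The main risk is treating that variance as lost biological information. An offset that affects a gene equally in every sample dominates log expression but cancels in within-laboratory ratios. It would fail to cancel for genes near the detection limit, or where samples differ in RNA processing. That probably affects a minority of well-expressed protein-coding genes, so it limits which genes can be pooled.

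Enrichment also travels with kit, strandedness and laboratory. Those could inflate its share, but would have to account for most of a severalfold excess to overturn your reading, which is unlikely given the direct mechanism. Check that the effect persists among laboratories with similar strandedness, and when each laboratory is left out in turn.

I would next express each gene as a log ratio to one Quartet reference processed in the same batch, then repeat the variance analysis on the remaining samples. Expect enrichment's share to fall sharply and sample identity's to rise. Compare fold changes within and between enrichment methods and against the Quartet reference values, broken down by biotype and abundance. The likely advice is to match enrichment method where possible, never confound it with study group, and include a shared reference in every batch. When methods differ, pool ratios for genes that both measure reliably. Matching read length is a low priority for gene-level expression over the range tested.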